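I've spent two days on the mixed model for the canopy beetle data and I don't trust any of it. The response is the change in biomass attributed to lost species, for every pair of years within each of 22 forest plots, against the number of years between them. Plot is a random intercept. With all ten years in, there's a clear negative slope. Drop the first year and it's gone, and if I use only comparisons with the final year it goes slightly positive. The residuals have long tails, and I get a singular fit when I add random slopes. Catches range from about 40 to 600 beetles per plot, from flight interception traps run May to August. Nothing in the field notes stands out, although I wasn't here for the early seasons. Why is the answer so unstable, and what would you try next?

Most likely the slope rests on an unusual first year, and the pairwise design exaggerates the evidence for it. Each plot's 45 pairs come from just ten samples, and year one dominates the longest gaps. A plot intercept handles neither that reuse nor year effects shared across plots, so the standard errors are too small. The singular fit just means the data can't support separate plot slopes.

I'd work through it in this order:

1. Plot catch, richness and biomass by year, then loss against gap, coloured by starting year. If year one sits apart in most plots, suspect a flush year or different traps, dates or effort. Drop each year in turn to see whether it is unique. A rich first year should also pull the final-year comparisons negative, so if it was included there, check which year your code treats as the baseline.
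2. List the species contributing most to the losses. Names confined to early years suggest a change of identifier or taxonomy, so check vouchers and merge doubtful names. A few heavy beetles caught once or twice would explain the long tails, so rerun without them as a check.
3. Allow for catch size. A sample of 40 will miss many species found in one of 600, without any real loss. Standardise trap days, then subsample each pair to equal counts a few hundred times and average. A slope that vanishes could reflect abundance rather than species loss.
4. If effort was constant, add a noise baseline that leaves real decline intact. Randomly halve each plot-year's individuals, partition the halves against each other as gap zero, and compare years using those same halves. Clumped catches can make this baseline too low, so check against replicate traps if possible. Fit sign(x)√|x| with random intercepts for plot, starting year and comparison year, dropping the lone nine-year gap. Refit without gap zero to check that it alone doesn't create the slope.
5. Replace the model's test with a permutation. Using the between-year pairs, average the plot slopes, then shuffle the year labels 2,000 times, using the same shuffle for all plots, and recompute the pairs and slope each time. Do this for gains too, since sampling noise produces both.

If it stays fragile, compare the first three years pooled with the last three, giving one value per plot, with and without year one. On present evidence, I'd report no robust trend in biomass lost.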